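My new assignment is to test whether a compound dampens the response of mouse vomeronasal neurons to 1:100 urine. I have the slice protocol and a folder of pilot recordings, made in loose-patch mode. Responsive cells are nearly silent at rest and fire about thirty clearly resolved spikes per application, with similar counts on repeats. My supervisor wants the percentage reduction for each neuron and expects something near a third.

Urine would concern me if I were measuring whole-cell current, because a few picoamperes leave partial block buried in noise. I would then screen for responders to 10 nM E1050, which can give around 500 pA. Here I am counting spikes. These neurons have such high input resistance that tiny currents drive robust firing, and losing ten of thirty spikes is readily measurable. I will keep urine, repeat applications in vehicle, drug and washout, and report 1 − (drug count/control count) as inhibition of firing.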